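Can something seem scarce because we threw it away? Spinning debris out of worms ground without detergent also removes membranes and their proteins. If a mutant sends more of a protein into that pellet, the liquid shows a shortage that the animal doesn't have.

Similarly, when a labeled membrane complex is partly digested and spun through a gradient, a heavily labeled piece can lag behind, possibly loosened by detergent. Collecting only the main peak undercounts it. Both procedures discard selectively.

**Exercise**

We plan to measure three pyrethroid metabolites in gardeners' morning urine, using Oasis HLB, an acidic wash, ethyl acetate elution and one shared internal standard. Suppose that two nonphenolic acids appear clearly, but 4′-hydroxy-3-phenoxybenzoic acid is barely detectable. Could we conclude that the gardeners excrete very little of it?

**Solution**

Only one fraction reaches the detector, and compounds that partition differently are unequally represented there. The spent cartridge, like the pellet or lagging fragment, may hold the missing material, making an important metabolite look minor.

The conclusion is therefore unsafe. Limited evidence puts this phenolic acid's recovery near 10% under these conditions, even when other analytes recover fully. Bond Elut Plexa returns essentially all of it, although the ranking can reverse for polar neutrals. Compare both sorbents with triplicate urine aliquots spiked before and after extraction. Measure signal suppression too, set control spike levels from both results, and re-extract the samples on the better sorbent.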